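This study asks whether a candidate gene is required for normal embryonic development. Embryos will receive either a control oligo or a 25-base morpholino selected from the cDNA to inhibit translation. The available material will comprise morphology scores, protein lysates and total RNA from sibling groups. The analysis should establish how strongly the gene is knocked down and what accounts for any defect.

The morpholino should be tested by RT-PCR for both intron retention and exon skipping before any mechanism is assigned. Neither protein loss nor silencing of an intronless reporter excludes these effects.

Target classification. We will align the target with genomic sequence, obtained by PCR where unavailable, and record the uninterrupted match on each side of any junction. A junction target will be considered capable of causing retention, since approximately 12 consecutive paired bases can suffice. A target contained in an internal exon will be considered capable of causing skipping, including at the start codon or in the 5′ UTR.

Primary assay. RNA will come from embryos given the phenotyping dose. Primers will lie in the exons bordering each relevant intron, with a further pair bracketing any targeted internal exon. Long introns will also receive an intronic primer. Expected sizes are as follows.

Retained product = normal product + intron length.

Skipped product = normal product − exon length.

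Incomplete inhibition should yield normal and abnormal products together.

Acceptance criteria. Contaminating DNA and unprocessed transcripts mimic retention. A larger product must therefore withstand DNase, depend on reverse transcriptase and be more abundant than in control-injected siblings. Abnormal products will be sequenced and examined for premature termination codons.

Quantification. Splicing knockdown will be expressed as loss of correctly spliced RNA, normalised to a reference transcript and compared with controls. Upper-band intensity is unsuitable because nonsense-mediated decay can deplete that species.

Specificity. A non-overlapping morpholino must reproduce the defect. Splicing of close paralogues will also be assayed, although this cannot exclude mis-splicing of unrelated genes.

Interpretation. Support for retention at junction targets is narrow and does not define its frequency, completeness or minimum match. Splicing may prove normal. Intronless genes and previously spliced maternal messages are not susceptible. Any confirmed change will be reported as a possible contributor to the phenotype.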